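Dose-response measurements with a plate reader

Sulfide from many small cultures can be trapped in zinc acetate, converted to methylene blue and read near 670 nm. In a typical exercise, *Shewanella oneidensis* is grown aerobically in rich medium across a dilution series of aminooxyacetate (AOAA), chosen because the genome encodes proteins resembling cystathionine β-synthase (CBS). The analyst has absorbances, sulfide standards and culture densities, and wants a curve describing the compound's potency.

Choose the curve only after checking what the candidate enzymes do. A standard descending inhibition curve assumes that the target makes sulfide, whereas the trap collects a difference:

Net H₂S = production − consumption.

Here the CBS-like proteins are cysteine synthases and belong in the consumption term. Like CBS, they require pyridoxal phosphate and are therefore plausible AOAA targets. The γ-lyase MdeA continues to generate sulfide at low doses, so expect readings above the untreated value around 50 μM. Abundant nutrients do not abolish the sink, and cells lacking cysK also release extra H₂S in LB. Higher doses may inhibit γ-lyases and bend the curve downward.

Convert absorbance to sulfide, divide by culture density, and plot against dose without capping values at the control. Leave room in the standard range for increases. Repeat the series with a cysK deletion and a complemented strain. An elevated mutant baseline with little further stimulation would support CysK as the target, an assignment that so far rests on indirect evidence. In species with a true sulfide-producing CBS, AOAA can lower the signal instead.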